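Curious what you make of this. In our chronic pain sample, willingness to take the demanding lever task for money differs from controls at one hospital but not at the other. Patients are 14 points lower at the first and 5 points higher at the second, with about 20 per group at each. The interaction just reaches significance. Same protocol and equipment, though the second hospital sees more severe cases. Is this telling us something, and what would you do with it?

My best bet is chance, perhaps helped by who was recruited. If a 19 point interaction only just reaches significance, its confidence interval runs from nearly zero to about 38. Averaged across hospitals, patients are only 4 or 5 points lower, which is compatible with no difference. Severity is an awkward explanation, since you'd expect sicker patients to avoid effort more.

I'd first plot every participant in the four groups and see who differs between hospitals. If it's the controls, look at recruitment, since staff and students can behave quite differently from patients' relatives. If it's the patients, compare income, medication and refusal rates. Severe cases may need the money more, or only the most willing may volunteer. If effort is scaled to each person's maximum, compare those too, because guarding during calibration makes the task easier.

Then refit without each participant in turn, and check whether severity predicts choice within each hospital. A few people who always choose the demanding option can also lift a mean of 20. They are commoner in some psychiatric samples, though not all, and may not be in pain, so count them in each group and compare results with and without them. Any trial-level model needs participant random effects, or the interaction will look too certain.

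Unless something clear emerges, I'd report the overall estimate adjusted for hospital, show both sites with intervals, and call the interaction exploratory. If it matters to your next study, preregister it and recruit controls identically at both sites, allowing roughly 40 per group at each, and more if you expect the difference to shrink.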